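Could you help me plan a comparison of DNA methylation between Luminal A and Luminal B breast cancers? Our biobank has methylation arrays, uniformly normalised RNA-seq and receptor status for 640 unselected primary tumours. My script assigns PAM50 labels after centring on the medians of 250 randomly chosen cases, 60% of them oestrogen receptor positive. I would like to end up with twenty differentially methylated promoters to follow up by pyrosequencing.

Settle the group labels first, because your shortlist could otherwise depend on the random seed. Plenty of tumours fit two centroids almost equally well, and another draw of 250 could relabel roughly 5% of the cohort, including cases on the luminal boundary.

1. Treat your existing labels as provisional.
2. Using all 640 tumours, including the non-luminal ones, find each gene's mean log2 expression in each subtype.
3. Add those means and divide by the number of subtypes, leaving out Normal-like if it is scarce. Equal weighting keeps the largest group from dominating.
4. Subtract the result from the uncentred log2 data and reassign by highest Spearman correlation.
5. Repeat from about ten starting draws. Any two runs should now differ on around 1% of labels.

Then freeze the labels and test promoters, adjusting for array batch and tumour purity and controlling the false discovery rate. Refit without tumours that still switch or are nearly tied, since a repeatable label can still be biologically uncertain. Choose your twenty from promoters that hold up in both fits.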